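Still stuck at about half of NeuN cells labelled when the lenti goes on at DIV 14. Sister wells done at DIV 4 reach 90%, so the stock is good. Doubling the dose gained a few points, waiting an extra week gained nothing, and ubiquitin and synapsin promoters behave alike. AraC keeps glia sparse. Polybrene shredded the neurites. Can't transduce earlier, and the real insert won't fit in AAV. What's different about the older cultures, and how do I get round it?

My best bet is that the older neurons have built up a coat of hyaluronan and proteoglycans that keeps virus off the membrane. This early perineuronal matrix appears around the second week, even with few glia, and would explain why more virus barely helps. Your results don't yet separate it from a receptor or post-entry block, so I'd try these in order:

1. Digest the matrix. Dissolve bovine testicular hyaluronidase in culture medium on the day and add it with the virus to a final 10 to 30 U/mL. Leave both on for at least 48 hours, then resume normal feeding. These doses cause little or no extra death, but 100 U/mL or more can kill neurons. Protease-free chondroitinase ABC at 0.1 U/mL for two hours at 37°C, rinsed off before adding virus in saved conditioned medium, is another option.
2. Improve binding and entry. VSV-G uses LDL receptor family members, which may become less available with maturation. Magnetofection with a reagent made for viruses can improve contact, while a rabies G or chimeric rabies/VSV-G envelope offers different receptors, though often at lower titre.
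3. Help reverse transcription. Neurons have small dNTP pools, so incoming virus can stall. Try the four deoxynucleosides at around 50 to 100 µM each during transduction, watching for toxicity.

Digestion helps less as cultures age, so the gain at DIV 14 is uncertain, but one plate should tell you where to concentrate. Compare virus alone with hyaluronidase at 10 and 30 U/mL, chondroitinase, both enzymes together, and deoxynucleosides, all at your original virus dose, then count a week later. Check the neurites and record total NeuN cells too, so that cell loss doesn't masquerade as improvement. If nothing helps, move to the envelope. Check digestion in spare wells with labelled hyaluronan-binding protein, since WFA mainly shows the nets around a subset of interneurons.

Matrix removal can alter excitability and receptor mobility, so allow about a week for recovery and keep an enzyme-only control in the real experiment. Skip it if you need intact nets. Confirm the winning condition with your actual insert, because larger vectors usually give lower titres.

If it's only early expression that you must avoid, you could deliver a doxycycline-inducible version at DIV 4 and induce at DIV 14. Otherwise, 50% is workable for single-cell readouts, with unlabelled neighbours as internal controls.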